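Dear colleague,

When a toxic protein, delivered by viral vector, turns up beyond the nerve pathway that received it, you might conclude that the protein travels. But dying terminals possibly spill vector, letting downstream neurons make their own. A harmless control protein leaves the terminals intact and cannot reveal this.

Yeast can mislead too. Mating pheromone with sorbitol kills many cells, for unknown reasons. The dead stop making fluorescent reporters and can glow red, so two compatible responses look mutually exclusive. In both cases, injury passes for the biology under study. Now to your plan.

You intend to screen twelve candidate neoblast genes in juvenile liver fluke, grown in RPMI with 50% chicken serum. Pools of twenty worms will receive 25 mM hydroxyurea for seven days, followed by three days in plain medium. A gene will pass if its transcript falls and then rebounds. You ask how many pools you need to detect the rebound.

Your rule requires cells to work normally after a long, heavy exposure. Damage builds under such treatment, and its consequences get attributed to whatever is being measured. The neoblasts, the worm's dividing stem cells, are as exposed as those terminals and yeast. Here, though, no false signal is added. An expected one goes missing, so you would discard true genes however many pools you ran.

This regimen cannot be treated as a reversible arrest. Three days after washout the worms are growing again, but nuclei labelled with EdU, which marks DNA synthesis, remain scarce. The cells may have died, although that is unproven. Expect a neoblast transcript to stay low.

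Allocate your replicates to treated and age-matched untreated worms on days seven and ten. Measure EdU, nanos and argonaute alongside the candidates, and advance genes that fall and stay down with them. Budget for a rebound test only once a pilot has found a dose after which labelling returns.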